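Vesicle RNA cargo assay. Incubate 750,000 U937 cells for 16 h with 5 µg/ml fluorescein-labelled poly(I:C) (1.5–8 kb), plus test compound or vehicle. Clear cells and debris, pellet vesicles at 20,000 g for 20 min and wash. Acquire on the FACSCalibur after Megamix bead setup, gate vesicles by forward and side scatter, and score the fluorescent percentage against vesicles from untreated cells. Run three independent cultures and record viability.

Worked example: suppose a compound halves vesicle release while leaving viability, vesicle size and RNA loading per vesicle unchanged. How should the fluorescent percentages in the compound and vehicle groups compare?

The cytometer admits particles to the vesicle gate by their light scatter, then scores each for fluorescence. The result is the fraction of detected vesicles carrying enough labelled RNA to exceed the untreated threshold, which depends on loading and size but not on how many vesicles were released.

Free poly(I:C) could alter this if it supplied a fixed background of fluorescent events, which would weigh more heavily as vesicles became scarcer. An 8 kb duplex is roughly 2 µm long, but it is only about 2 nm thick and roughly 5 MDa in mass. It scatters far less light than the vesicles of several hundred nanometres that a FACSCalibur can detect. It also barely sediments in 20 minutes at 20,000 g, so most is discarded with the supernatant and wash. Free molecules will not appreciably populate the gate.

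The fluorescent percentages should therefore be the same in both groups, within culture-to-culture variation. The compound halves positive and total vesicles together, so its effect appears as roughly half as many gated events per volume acquired.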